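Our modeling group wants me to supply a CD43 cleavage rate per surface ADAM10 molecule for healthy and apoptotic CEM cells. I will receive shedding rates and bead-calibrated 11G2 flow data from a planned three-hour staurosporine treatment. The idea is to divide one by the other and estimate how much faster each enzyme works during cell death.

My denominator is the weak point. Apoptotic CEM cells become almost entirely 11G2-negative under staurosporine while ADAM10-dependent shedding rises, so dividing would suggest enormous activation without establishing how much enzyme remains. Beads cannot correct for a possibly hidden epitope.

I will request parallel staining of unfixed cells with a knockout-validated antibody to an extracellular, non-disintegrin site, then compare background-subtracted apoptotic-to-live ratios. If only 11G2 drops, I will try scaling the healthy-cell count by the second antibody's ratio. If both drop, I will request surface biotinylation of sorted cells before supplying an apoptotic rate.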